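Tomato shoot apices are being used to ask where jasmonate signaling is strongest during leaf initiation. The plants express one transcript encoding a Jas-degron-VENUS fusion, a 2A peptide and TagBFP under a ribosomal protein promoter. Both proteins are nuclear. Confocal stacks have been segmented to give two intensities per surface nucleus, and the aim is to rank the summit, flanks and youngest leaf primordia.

Begin with what makes a nucleus bright. At position x, let P(x) be production and S(x) the fraction of VENUS left by hormone-driven degradation. Let v(x) and t(x) collect everything else affecting each channel. Then VENUS = P·v·S and TagBFP = P·t, so their ratio is R = (v/t)·S.

Production cancels, but v/t remains. Ranking regions by R assumes that v/t is uniform, which can fail. In Arabidopsis inflorescence meristems, degron-free pRPS5a-driven VENUS-2A-TagBFP reads low at the center, mimicking signaling. That evidence covers one design in one tissue, so tomato needs its own measurement.

Removing the degron sets S = 1 and exposes v/t. Build that line with everything else unchanged, confirm meristem expression, and image it identically. Align apices by center and primordia, divide each control's ratios by its peripheral median, and average matched positions to obtain B(x).

Now R′ = R/B(x) is proportional to S, and lower values indicate stronger signaling. This correction is unvalidated and assumes both lines share the same multiplicative bias. If B proves flat, the original ranking stands.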